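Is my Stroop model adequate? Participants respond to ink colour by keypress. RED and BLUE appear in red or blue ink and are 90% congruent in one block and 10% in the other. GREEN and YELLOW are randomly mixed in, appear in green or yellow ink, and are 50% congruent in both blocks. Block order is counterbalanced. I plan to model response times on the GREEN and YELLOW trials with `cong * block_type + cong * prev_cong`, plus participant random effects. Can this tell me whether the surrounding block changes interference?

Yes, you can go ahead with that model.

Trouble arises when the analysed words themselves have different congruent proportions across blocks. A word brings back the response made when it last appeared, even several trials earlier, and responding is quicker if that response is correct again. For biased words, these matches can mimic a block effect that survives previous-trial adjustment.

Your analysed words are 50% congruent everywhere. With k colours and congruent proportion p, the chance of a match is p on congruent trials and (1 − p)/(k − 1) on incongruent ones. For GREEN and YELLOW, both equal one half in both blocks. Any matching benefit therefore cancels out of your interaction, and you need no extra covariate to remove it.

Apply your normal exclusions, fit the model, and report `cong:block_type` with its confidence interval. Less interference in the mostly incongruent block would support the usual reading that control carries over to unbiased items. Labs differ on how much retrieval explains, so check it directly if you later analyse RED and BLUE.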